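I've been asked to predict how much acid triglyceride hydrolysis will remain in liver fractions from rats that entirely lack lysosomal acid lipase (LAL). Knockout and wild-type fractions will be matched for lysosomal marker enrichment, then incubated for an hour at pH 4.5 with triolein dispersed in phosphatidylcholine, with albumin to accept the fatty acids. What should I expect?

Fatty livers fractionate badly, but the marker matching addresses that. What catches my eye is that the substrate comes without its normal company. Components next to the essential one often help an interaction along, so omitting them weakens it. An antigenic peptide trimmed close to its binding core can stimulate T cells less well, possibly because its flanks steady it on the presenting molecule.

Triolein is my core, and the missing flanks are negatively charged phospholipids, which LAL needs for full activity. With phosphatidylcholine alone, other lipases can leave knockout mouse liver at roughly 100% of wild type. I suspect a misleadingly small loss in rats too, but can't give a figure.

To find out, I'll compare 45 µM phosphatidylcholine with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) on the same fractions, with and without the LAL inhibitor Lalistat 2 at 20 µM. If the gap widens, I'll measure the deficiency with the mixture and save phosphatidylcholine alone for the other lipases.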